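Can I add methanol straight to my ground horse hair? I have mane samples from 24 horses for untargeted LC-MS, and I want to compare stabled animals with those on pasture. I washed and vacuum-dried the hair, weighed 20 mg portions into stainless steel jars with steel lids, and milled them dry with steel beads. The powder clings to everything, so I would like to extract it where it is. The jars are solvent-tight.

Best answer: Yes, go ahead. Extracting in the milling vessel causes trouble when steel beads have scratched a plastic tube, because organic solvent then draws out contaminants that can suppress analyte signals. In that case, you would move the dry powder to a clean tube and weigh what arrived before adding solvent.

Your jars and lids are steel, so there is no scratched plastic to extract, and moving the powder would only lose sample. Add methanol to the jars, run your usual process blanks, and normalize to the dry mass you weighed in.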